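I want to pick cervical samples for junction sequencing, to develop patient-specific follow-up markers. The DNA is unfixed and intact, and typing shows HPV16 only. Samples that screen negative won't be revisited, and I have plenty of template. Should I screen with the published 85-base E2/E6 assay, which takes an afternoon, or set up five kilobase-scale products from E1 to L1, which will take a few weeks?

People usually worry first about a second genotype confusing the ratios, but your typing has excluded that.

What matters is that your screen decides who is never examined again. If it recognises only one presentation of its target, the others are discarded without any warning. Think of the marine symbiont Richelia, tallied on filters by orange fluorescence. Some populations shine red, for unknown reasons, and are overlooked even while orange ones in other hosts show up beautifully.

Likewise, your E2-deleted positive control would work every time, while patients with breaks in L1 or L2 would be dropped despite having usable junctions. Expect an E2-only screen to lose around one integration in four.

Take the few weeks. A junction lowers a ratio only if its break or deletion disrupts that amplicon, so make your products 1–2 kb and cover E1, E2, E4/E5, L2 and L1 as continuously as possible. Give each a standard curve, divide by an equally long E6/E7 reference, and send a sample for sequencing when any one falls below the range of intact controls.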